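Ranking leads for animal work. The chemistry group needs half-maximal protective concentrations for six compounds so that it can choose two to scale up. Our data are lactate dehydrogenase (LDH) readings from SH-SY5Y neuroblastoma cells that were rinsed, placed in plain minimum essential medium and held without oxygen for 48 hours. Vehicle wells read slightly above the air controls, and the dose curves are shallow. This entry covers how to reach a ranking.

Hypoxic LDH release depends on cells spending ATP faster than they can replace it. Without serum, neuroblastoma cells apparently slow protein synthesis enough to survive on glycolysis, so these plates may contain too little injury to support any potency estimate.

1. Compare 10% serum with none, in air and hypoxia, at 24, 48 and 72 hours. The evidence comes from one line, and some non-neuronal tumour lines die more when serum is cut.
2. If serum restores injury, repeat the dosing in complete medium with 10% fetal calf serum, gassed with 95% N₂/5% CO₂ for about 15 hours. Use unstarved cells and a duration giving partial damage, so that rescue is measurable.
3. Calculate release as 100 × (sample − blank)/(maximum − blank). Cell-free medium corrects for serum LDH, and each condition's Triton maximum corrects for growth.
4. Include 5 µg/mL cycloheximide, which should protect by blocking translation.
5. Fit and rank the new curves. Measure protein synthesis with the leading compounds before scaling up, because they may simply lower energy demand.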